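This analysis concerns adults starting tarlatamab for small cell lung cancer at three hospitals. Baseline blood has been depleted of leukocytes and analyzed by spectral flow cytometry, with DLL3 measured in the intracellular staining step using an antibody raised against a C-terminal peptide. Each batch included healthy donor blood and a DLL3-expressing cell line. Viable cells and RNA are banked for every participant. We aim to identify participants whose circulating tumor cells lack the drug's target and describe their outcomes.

Samples with plentiful tumor cells and no signal will be coded "cytoplasmic epitope not detected" and retested before any target status is assigned. Our reagent reads the tail, while tarlatamab engages the extracellular domain. Coding these samples as target-negative could misclassify responders whose splicing alters only the tail. Neither batch controls nor additional acquired events would expose this error.

Banked cells will undergo surface staining without permeabilization, using an extracellular antibody with its own validated threshold. The tail-encoding region will be amplified from cDNA and sequenced in parallel with the positive line. Gene-level counts will not substitute for sequencing.

We will assign "probable false negative" when surface staining accompanies altered tail splicing, and "low expression in sampled cells" when both stains are negative and transcript is scarce. Other combinations and failed tests will remain unresolved, with their findings listed. Outcomes will be described separately for each category.

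These categories are exploratory, since the mechanism is unproven and the scheme has not been clinically validated. The intracellular result alone will never determine treatment eligibility.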